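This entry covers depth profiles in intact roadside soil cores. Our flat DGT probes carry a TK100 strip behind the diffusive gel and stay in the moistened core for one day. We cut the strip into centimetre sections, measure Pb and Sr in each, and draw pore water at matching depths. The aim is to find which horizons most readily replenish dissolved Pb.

1. Insert a Chelex probe as well, under identical conditions. TK100 sheds protons and apparently dislodges sorbed Pb, raising readings around three to ten times.
2. Rank horizons by Chelex DGT concentration divided by pore water concentration. A TK100 peak could merely mark a poorly buffered layer.
3. Label unpaired TK100 Pb profiles as upper limits, and never rescale them, because the excess may change with each horizon.
4. Take Sr and isotope ratios from TK100, since Chelex holds Sr poorly.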